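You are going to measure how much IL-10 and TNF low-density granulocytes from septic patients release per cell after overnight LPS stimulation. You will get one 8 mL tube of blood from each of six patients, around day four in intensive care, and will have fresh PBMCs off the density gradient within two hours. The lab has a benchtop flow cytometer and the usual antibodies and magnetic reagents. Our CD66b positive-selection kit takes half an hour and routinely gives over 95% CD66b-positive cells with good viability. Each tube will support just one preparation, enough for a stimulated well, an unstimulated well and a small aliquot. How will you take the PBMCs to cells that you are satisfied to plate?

The cells will come from the mononuclear layer of septic blood, so whatever is not a granulocyte in the final tube may well be a monocyte. The readout is cytokine accumulated in supernatant, which cannot reveal which cells made it.

Over 95% purity sounds comfortable, but monocytes can release far more TNF per cell than granulocytes, and human neutrophils may make little or no IL-10. If a monocyte makes a hundred times as much, 1% contamination supplies about half the signal. Sepsis may blunt monocyte TNF, but I cannot count on it silencing IL-10. The unstimulated well does not help, because the contaminants also respond to LPS. Monocytes stuck to granulocytes could even be counted as CD66b-positive events.

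Bead binding might activate the granulocytes, but both wells share that treatment, so I accept it. Eosinophils carry CD66b, but should be a minor source here. Selecting on CD16 would lose immature cells that I want, and depleting on HLA-DR would miss septic monocytes that have downregulated it. CD14 is the better handle, since most monocytes are bright and granulocytes are dim or negative.

An extra depletion costs about half an hour and some yield, possibly including a few granulocytes with higher CD14. I can accommodate that with smaller wells. Discovering contamination after a single selection would leave me with no second preparation.

I will therefore deplete CD14-bright cells magnetically from every patient's PBMCs, working cold in EDTA-containing buffer, then run the CD66b kit and plate equal counts of viable cells in complete medium. The aliquot will go to one flow check, counting residual monocytes by CD14 and CD33 brightness against CD66b, with doublets included. I will aim for about 0.1% or fewer, and will not attribute cytokine to granulocytes in preparations clearly above that. I am confident the extra step is worthwhile, though less sure that any IL-10 will remain detectable afterwards.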